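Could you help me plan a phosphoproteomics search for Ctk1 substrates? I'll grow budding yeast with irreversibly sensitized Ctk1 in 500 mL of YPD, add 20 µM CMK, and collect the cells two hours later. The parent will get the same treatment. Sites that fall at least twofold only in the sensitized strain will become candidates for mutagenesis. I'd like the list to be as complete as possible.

Two hours after a single dose is too late. Ctk1 inhibition weakens in liquid, with phosphorylation returning at least partly by 60–90 minutes, so real substrates could miss your cutoff. Harvest at 15 minutes instead. Labs get different results here, so first blot polymerase II Ser2 phosphorylation in both strains at 0, 15, 60 and 90 minutes, at your working density. For longer exposures, redosing both every 20–30 minutes is an option, though unproven for phosphorylation. Submit late samples only if a blot confirms sustained inhibition, and base your list on the early harvest.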